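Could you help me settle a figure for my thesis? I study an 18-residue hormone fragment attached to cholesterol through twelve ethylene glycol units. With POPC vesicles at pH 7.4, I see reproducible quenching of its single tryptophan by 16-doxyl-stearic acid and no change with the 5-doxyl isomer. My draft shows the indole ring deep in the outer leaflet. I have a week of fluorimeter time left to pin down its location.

Redraw the ring at the surface as a working model, with depth undetermined. Deep residues generally respond to both isomers, and your result may arise because the mobile 16-doxyl group visits the interface. Evidence for that explanation is narrow, so test your own construct.

Give the first two days to acrylamide, which matters most. Using 290 nm excitation, titrate tagged and untagged peptide, each with and without POPC. Obtain Ksv from I₀/I = 1 + Ksv[Q], where I₀ and I are intensities before and after adding acrylamide to concentration [Q]. Losing about a third of Ksv need not mean insertion.

On day three, check whether vesicles make the emission bluer and brighter or leave it near 350 nm.

On day four, rule out failure to bind. Titrate peptide into di-8-ANEPPS vesicles and look for a saturating change in the 455/525 nm excitation ratio, detected at 670 nm.

Finish by verifying doxyl incorporation. Keep the surface drawing if the peptide binds and remains accessible. Restore the buried ring only if strong protection accompanies the spectral changes.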